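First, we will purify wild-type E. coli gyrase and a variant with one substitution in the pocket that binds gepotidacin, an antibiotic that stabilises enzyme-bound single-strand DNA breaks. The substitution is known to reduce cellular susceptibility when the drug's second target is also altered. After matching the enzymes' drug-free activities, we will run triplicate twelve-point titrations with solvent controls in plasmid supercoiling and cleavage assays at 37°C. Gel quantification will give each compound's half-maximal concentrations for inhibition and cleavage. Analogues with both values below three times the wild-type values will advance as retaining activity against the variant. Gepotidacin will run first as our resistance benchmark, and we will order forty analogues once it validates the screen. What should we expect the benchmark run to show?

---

The substitution reduces susceptibility once topoisomerase IV is also altered, which makes sense if either sensitive target is enough to kill the cell. That masking cannot happen with purified gyrase, so I am not worried about the missing second mutation. But the cellular result only tells me that the drug harms cells less through this gyrase. It does not establish that binding is weaker.

Unequal amounts of active enzyme could distort the comparison, although matching drug-free activities and running solvent controls should largely handle that. On the gel, single-strand breaks send plasmid into the nicked band, along with any DNA already damaged in preparation. The controls reveal that background, so I can set this aside too.

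The bands then become curves, and each curve becomes one midpoint, which discards its height. Cleavage is roughly the fraction of complexes with drug bound multiplied by the fraction of those holding a break. A pocket substitution could change either term. If wild type plateaus at 30 percent nicked DNA and the variant at 5 percent, both could still reach half their own maximum at the same concentration, despite a sixfold difference in damage. Would supercoiling catch that? Not necessarily, because a bound drug can stall the enzyme without holding the DNA broken. Since trapped breaks are an important route to killing, a resistant enzyme could pass both criteria.

I therefore expect the benchmark to show its clearest difference as a much lower cleavage plateau, with a real risk that the half-maximal values shift less than threefold or that cleavage is too weak to fit. Gepotidacin could then appear to retain activity against its own resistance variant. I am only moderately confident of this pattern, since weaker binding could also shift the curves, but I am sure the rule would miss a loss of height alone. Before ordering the forty analogues, I would add background-subtracted maximal cleavage, relative to wild type at matched active enzyme, to the advancement criteria.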